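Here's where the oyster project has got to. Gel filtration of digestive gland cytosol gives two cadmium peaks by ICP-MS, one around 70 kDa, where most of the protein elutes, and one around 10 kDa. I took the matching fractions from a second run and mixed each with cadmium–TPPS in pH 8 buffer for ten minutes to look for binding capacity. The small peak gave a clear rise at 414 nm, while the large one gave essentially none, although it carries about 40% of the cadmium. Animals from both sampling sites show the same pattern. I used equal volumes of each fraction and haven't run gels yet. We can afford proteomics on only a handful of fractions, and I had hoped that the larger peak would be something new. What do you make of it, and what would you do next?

The large peak could still be something new, because its negative result is inconclusive. Proteins can bind released TPPS and shift its 414 nm band towards the cadmium complex at 432 nm, hiding a real response in protein-rich fractions. The small peak is probably metallothionein.

First scan metal-free TPPS from 380 to 460 nm with and without the large fraction, each with and without 0.1% SDS, which suppresses this interaction. If SDS keeps the band at 414 nm, repeat both peaks, adding SDS after the cadmium complex forms. Include buffer and lysozyme negatives, and the fraction plus EDTA to confirm that released dye is visible.

If it stays blank, extend the assay to an hour or two. Saturated, weak or SDS-sensitive sites could still be missed, so let ICP-MS guide purification.

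The large peak could also be cadmium spread over abundant proteins or aggregated metallothionein. Rerun it without SDS, with and without pretreatment in about 5 mM DTT, following cadmium. A shift to 10 kDa suggests oxidised metallothionein, in which case prepare fresh cytosol with reductant. Cadmium appearing in the salt volume has probably been stripped by DTT.

If it stays at 70 kDa, purify it by anion exchange and run gels before paying for proteomics, since the crude peak would mostly return abundant proteins. Submit the fraction with the highest cadmium-to-protein ratio and a cadmium-poor neighbour from each site. Should cadmium simply track total protein, I would save the money.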